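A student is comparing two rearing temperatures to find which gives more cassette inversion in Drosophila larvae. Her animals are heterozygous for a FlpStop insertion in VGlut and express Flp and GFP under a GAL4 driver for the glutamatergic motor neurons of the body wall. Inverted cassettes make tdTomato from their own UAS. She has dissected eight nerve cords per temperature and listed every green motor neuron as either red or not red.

**1. When would such counts mislead?**

They mislead when the cell type keeps the host gene off. The embedded reporter can then stay dark even with GAL4 and Flp present, as VGlut insertions can in cholinergic neurons.

**2. Does that apply to her larvae?**

It does not. Glutamatergic motor neurons need VGlut to load their vesicles, so they express the host gene.

**3. How should she proceed?**

She should use the ordinary calculation, dividing red-and-green cells by all green cells in each cord, and compare those fractions between temperatures, treating each larva as one replicate.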